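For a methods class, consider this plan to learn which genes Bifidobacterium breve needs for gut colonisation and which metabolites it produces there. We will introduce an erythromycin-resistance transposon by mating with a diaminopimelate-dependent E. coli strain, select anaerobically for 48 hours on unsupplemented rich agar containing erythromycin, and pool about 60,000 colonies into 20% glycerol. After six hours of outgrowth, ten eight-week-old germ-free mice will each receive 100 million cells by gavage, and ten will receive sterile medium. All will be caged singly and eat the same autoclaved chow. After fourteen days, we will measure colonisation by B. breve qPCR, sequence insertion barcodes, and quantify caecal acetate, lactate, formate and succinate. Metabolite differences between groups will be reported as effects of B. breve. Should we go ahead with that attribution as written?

What does the comparison isolate? It isolates the effect of everything in the gavage, so the attribution holds only if B. breve is the sole organism that establishes.

Could housing, diet or the mutations mislead me? Single caging and shared chow dispose of the first two. Mutants will compete, but any one function remains intact in most cells, so bulk fermentation should be broadly normal. Host absorption makes the concentrations net effects rather than production rates, which the proposed wording allows.

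Could the E. coli donor come along? Omitting diaminopimelate should lyse growing donors, but non-growing cells may survive, dead neighbours may supply the compound, and rare escape mutants are possible. Erythromycin is no dependable barrier, because E. coli is intrinsically fairly tolerant. Pooling 60,000 colonies also collects whatever lies between them, and no stated step checks purity.

Wouldn't a few survivors simply be outcompeted? In a conventional mouse, probably. Here they would face only B. breve, and any that escaped the requirement would have fourteen days to expand into vacant niches. Their final abundance could bear little relation to their starting number.

Would I notice? Neither B. breve qPCR nor barcode sequencing would reliably reveal them, and the controls receive no donor. Worse, E. coli mixed-acid fermentation yields all four measured metabolites, so contamination would look plausible. It can also consume formate, potentially masking a real increase.

Should I go ahead as written, then? No, I would make the attribution conditional on showing that the donor is absent. Before gavage, I would plate the outgrown inoculum aerobically with and without diaminopimelate, and at day fourteen I would run E. coli-specific qPCR on every caecal sample. I think both will probably be negative, since carryover is only an inferred risk. If they are, I would confidently report the differences as effects of B. breve colonisation.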